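In at least one motile E. coli K-12 strain, single cells on a membrane filter over 1.5% agar grow into visibly asymmetric colonies by 24 hours. The same strain without flagellin (ΔfliC) forms highly symmetric colonies. It is natural to assume that hard agar makes flagella irrelevant and keep the wild type as the parent, but irregular colonies can then obscure the shape differences you want to measure.

The asymmetry depends on flagella. Cells reportedly move on the filter early in incubation, despite the hard agar beneath, and this movement is the likely explanation. An adhesive or structural role for the filament is not excluded, but the deletion works either way.

1. For quantitative shape assays on filters, use a ΔfliC parent by default, both as the control and as the background for every mutant and reporter. The deletion costs you motility and one component of the colony matrix.

2. Start colonies from separated single cells. One workable recipe begins with an M9 culture kept in exponential phase, below OD600 0.6. Filter a small aliquot, diluted as needed to give separate colonies, onto a 5 mm PVDF disc with 0.45 µm pores, and confirm separation by microscopy. Incubate the disc at 37 °C on 8 mL of M9 with 5 g/L glucose and 1.5% agar in a 35 mm dish.

3. Before rebuilding a strain collection, check your own strain and setup. Grow about 20 colonies of your motile strain on your own membrane and medium, and compare their roundness and size at 24 hours and at your assay age. If they are round and consistent, skip the deletion. If they are irregular, grow a matched ΔfliC strain alongside, and adopt it if it is rounder and less variable.

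Under the conditions in step 2, colonies in this ΔfliC background remain reproducible through 72 hours, enough to reveal curvature differences between the parent and metabolic mutants. The benefit is unproven in other strains (including other K-12 lines), on bare agar, or for colonies started from a drop of many cells, so run the check in those cases. If flagella are part of your question, keep them and allow for irregular shapes. Otherwise, build your filter shape assay on a ΔfliC parent.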